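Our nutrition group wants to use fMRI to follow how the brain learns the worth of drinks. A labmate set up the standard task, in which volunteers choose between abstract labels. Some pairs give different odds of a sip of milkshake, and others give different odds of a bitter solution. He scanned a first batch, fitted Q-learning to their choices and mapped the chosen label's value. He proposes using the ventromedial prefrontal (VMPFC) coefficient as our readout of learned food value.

Calling that coefficient food value could mislabel the feeling of having chosen correctly. Confidence climbs with chosen value (Qc), also correlates with VMPFC activity, and was never recorded here. The essential repair is to measure it in new scans and make the two compete.

1. Display the labels for 1.5–3.5 seconds, revealing the button mapping after a jittered delay to separate evaluation from movement.
2. After every choice, before any sip, ask for the probability that the better label was chosen, from 50% to 100%. Randomise and log the cursor's start.
3. Reward honesty on random trials. Draw r between 50% and 100%. If the rating is at least r, pay a bonus for a correct choice. Otherwise, pay with probability r.
4. Compare basic Q-learning with models using context-relative outcomes and separate learning rates for confirming and disconfirming feedback. The winner must reproduce the learning curves, or poor values will favour confidence.
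5. Model cue, response, rating and sip events, modulating the last three by response side, cursor displacement and prediction error. Establish the conventional effect with Qc, unchosen value (Qu) and any context value at the cue.
6. Now fit the decisive model, with Qc and confidence modulating one cue regressor across both drinks, without serial orthogonalisation. Z-score both within volunteer and run so the coefficients are comparable. Scaling within drink would remove any confidence difference between seeking and avoiding.
7. In an independent VMPFC mask, test each coefficient against zero and compare them by paired t-test. Claim value coding beyond confidence only if Qc survives.
8. Inspect the predictors' correlation, refit with separate cue regressors per drink, and test |Qc − Qu| and the previous rating, which also predict confidence.

The evidence for a confidence account is limited. Both signals may coexist, ratings may capture internal value better than the model does, and asking for them may change what VMPFC computes.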